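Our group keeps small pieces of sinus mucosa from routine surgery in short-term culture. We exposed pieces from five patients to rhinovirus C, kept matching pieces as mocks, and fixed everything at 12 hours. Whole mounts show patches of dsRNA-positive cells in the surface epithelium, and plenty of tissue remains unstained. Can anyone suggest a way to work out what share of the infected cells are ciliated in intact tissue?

The natural first move is to stain acetylated α-tubulin and look for a tuft on each infected cell. That risks an undercount. In airway cultures, rhinovirus C can disperse apical tubulin within 12 hours while the ciliated-lineage factor FOXJ1 persists. Sharper images cannot restore the tuft, and the receptor CDHR3 is a poor substitute because it declines too. Let FOXJ1 decide cell type.

1. Label dsRNA with J2 (IgG2a, 1:1000) and FOXJ1 with 2A5 (IgG1, 1:200), confirming that both penetrate your tissue. Use isotype-specific secondaries, since both are mouse antibodies. Counterstain nuclei, and make conjugated anti-acetylated tubulin your final antibody.
2. Choose the FOXJ1 cutoff from cells with and without tufts in the same patient's mock.
3. Acquire stacks through the whole epithelium, no more than 1 µm apart. Use side views to pair dsRNA with the correct nucleus. In cultures, about a fifth of infected cells have a peripheral ring of signal and a raised nucleus.
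4. Enter FOXJ1-positive cells as ciliated, however bare they look. In another column, describe tubulin as apical, dispersed or absent.
5. Enter cells lacking both markers as non-ciliated. Accept an obvious tuft without FOXJ1 as ciliated, but mark it. Tally cells you cannot trace separately.
6. Per patient, calculate ciliated infected cells ÷ scorable infected cells. Give the tuft-only fraction alongside it.

Surgical mucosa may contain regenerating cells that express FOXJ1 before growing cilia. Compare how often FOXJ1-positive cells lack tufts in infected cells, their uninfected neighbors and mock pieces. Extra bare cells in the infected group, particularly with dispersed tubulin, point toward injury.

Support comes from one genotype in cultures from few donors, and other labs report mixed findings, so verify this in explants. Many infected cells with tufts but no FOXJ1 would suggest an unstable marker. Neither count includes cells already shed.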